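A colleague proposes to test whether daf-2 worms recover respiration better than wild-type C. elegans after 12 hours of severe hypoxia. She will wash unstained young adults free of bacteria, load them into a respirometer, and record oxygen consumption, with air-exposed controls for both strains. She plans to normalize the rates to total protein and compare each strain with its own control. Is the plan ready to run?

Most people would begin by comparing normalized rates, and here that is right. Severe hypoxia complicates TMRE measurements because the dye also stains puncta, which in muscle nearly all coincide with mitochondrial protein aggregates and may or may not report potential. Her worms are unstained, however, and her instrument measures oxygen. Dye held in puncta cannot enter that reading, whatever its cause, so she has no need to count or exclude them. She should run the experiment as proposed and report the outcome as a comparison of respiration.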